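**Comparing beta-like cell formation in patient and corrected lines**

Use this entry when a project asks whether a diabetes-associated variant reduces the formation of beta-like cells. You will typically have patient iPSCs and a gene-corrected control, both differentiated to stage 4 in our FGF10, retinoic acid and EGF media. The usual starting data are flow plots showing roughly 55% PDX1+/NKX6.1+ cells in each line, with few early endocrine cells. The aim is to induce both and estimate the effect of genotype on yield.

Matching double-positive percentages do not establish equivalent starting material. These media contain no BMP inhibitor, so either line's progenitors may carry an intestinal program associated with very poor induction. This could mimic or conceal a genotype effect.

1. **Stain for PDX1, NKX6.1 and CDX2 together as stage 4 ends.** Include definitive endoderm as a negative control. The markers must share a sample because the concern is their presence in the same cell.
2. **Score CDX2 inside the progenitor gate.** View it against NKX6.1, then divide cells bearing all three markers by all cells bearing PDX1 and NKX6.1. This is the key comparison between lines. Bulk CDX2 also counts NKX6.1-negative cells, which successful cultures can contain.
3. **Seek conditions giving many CDX2-negative progenitors.** Establish each line's working limit from its later C-peptide+/NKX6.1+ yield, as no general limit is validated. Give no credit for scarce early endocrine cells, which do not predict success. Report every batch, since a consistent difference could itself reflect genotype.
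4. **If co-expression is substantial, pilot 50 ng/mL Noggin over the whole of stages 2–4 in both lines.** Insist on less CDX2 with PDX1/NKX6.1 intact. Shortened courses tend to miss one of these goals. The remedy has been tried in few lines, and starting at stage 2 can reduce progenitor formation, so verify it in yours.
5. **Test candidate conditions beside the original using a single induction procedure.** Assay NEUROD1 and NKX2.2 about three days in, then confirm with C-peptide/NKX6.1. Only endocrine output can approve a change. In particular, do not substitute 100 nM LDN193189 during stage 2 because its plots look right. It lowers CDX2, but expect fewer beta-like cells than with sustained Noggin.
6. **Compare genotypes under the same approved condition across independent runs.** Present co-expression alongside yield so readers can judge the starting populations. Avoid claiming that CDX2 caused a failure, because that remains unproven.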